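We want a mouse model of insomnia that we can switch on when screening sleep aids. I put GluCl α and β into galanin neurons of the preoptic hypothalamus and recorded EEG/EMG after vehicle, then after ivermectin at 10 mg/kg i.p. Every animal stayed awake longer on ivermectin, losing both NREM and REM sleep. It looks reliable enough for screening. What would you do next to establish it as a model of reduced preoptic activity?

Ivermectin at 10 mg/kg i.p. can keep mice awake and cut both sleep states even without a functional channel. Your recordings therefore cannot yet implicate preoptic neurons.

Prepare β-only mice with identical surgery and try 5 mg/kg. Confirm that their sleep stays steady and that target cells are silenced in two-subunit mice. Dropping to 2.5 mg/kg may lose the effect altogether. This narrow window rests on little evidence, so both checks matter. Then calculate ivermectin minus vehicle in each group, and begin screening only if two-subunit mice lose convincingly more sleep than controls.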